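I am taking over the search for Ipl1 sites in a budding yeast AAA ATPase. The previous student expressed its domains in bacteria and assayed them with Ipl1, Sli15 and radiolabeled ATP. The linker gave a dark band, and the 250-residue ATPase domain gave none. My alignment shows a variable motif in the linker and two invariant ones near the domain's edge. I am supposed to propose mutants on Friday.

I cannot exclude those invariant sites yet. The bacterial domain may be misfolded, and a smaller piece could label well where the whole gave nothing. I will clone about 120 residues around the pair, cutting into the fold at loops, and assay that beside the original. Only failure of short, soluble versions would let me provisionally drop the region. If any version shows reproducible Ipl1-dependent labeling, both sites join the mutant list, however dark the linker band is. Since cutting can expose buried residues, I will also seek the phosphorylation in protein from yeast.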